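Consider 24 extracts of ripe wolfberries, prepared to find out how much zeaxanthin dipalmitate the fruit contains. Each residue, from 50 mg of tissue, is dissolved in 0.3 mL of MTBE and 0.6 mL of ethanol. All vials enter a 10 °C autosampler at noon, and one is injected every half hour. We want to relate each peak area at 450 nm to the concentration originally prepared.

Each area arises from dissolved ester alone: A(t) = kC·f(t), where k is detector response, C is prepared concentration, and f is the fraction still dissolved after t hours. Ordinary calibration assumes f = 1. Chilling can halve the signal by evening, probably through crystallization, MTBE notwithstanding.

Initially f ≈ 1 − rt, so hourly injections from one vial give intercept kC and slope −kCr. Hence 100 × slope / intercept is percent drift per hour. Area measures C only when this vanishes. Therefore hold vials at 20 °C, suppress oxidation with an antioxidant, and confirm a flat line using the richest extract.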